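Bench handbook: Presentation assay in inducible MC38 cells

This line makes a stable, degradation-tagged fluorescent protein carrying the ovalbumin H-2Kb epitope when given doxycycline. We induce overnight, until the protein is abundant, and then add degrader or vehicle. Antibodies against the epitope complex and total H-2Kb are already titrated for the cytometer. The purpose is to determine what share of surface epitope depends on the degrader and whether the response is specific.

1. Do not require constant total H-2Kb. Peptide availability can restrict surface class I, so emptying a large antigen store can raise that total.
2. Add an H-2Db-specific stain and treat parental cells identically, including doxycycline. These provide the specificity controls. Include untagged antigen too, which should not respond.
3. Collect at 0.5, 2, 6 and 24 hours, recording antigen fluorescence as well. A late sample alone can miss the peak.
4. Subtract stained parental fluorescence from the complex signal, then calculate 100 × (1 − vehicle/degrader) to obtain the degrader-dependent percentage.
5. Plot allotype totals separately. Dividing by H-2Kb would cancel some of the induction.
6. Read the controls together. H-2Kb rising alone, only with degradable antigen, points to increased peptide supply. A parental increase points to an antigen-independent drug action. Both allotypes rising only in expressing cells suggests further epitopes or effects of target loss.
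7. Record the H-2Kb change even if there is none. A rise is documented in only one macrophage line, and our cells may already have ample peptide.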